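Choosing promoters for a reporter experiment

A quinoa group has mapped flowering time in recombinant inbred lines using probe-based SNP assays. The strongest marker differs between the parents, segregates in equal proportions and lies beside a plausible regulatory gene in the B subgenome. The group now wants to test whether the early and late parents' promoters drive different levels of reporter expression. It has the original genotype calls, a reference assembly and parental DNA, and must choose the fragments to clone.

Most workers would begin by amplifying the B promoter from each parent. Yet quinoa is allotetraploid, and one parent may lack the region, its marker call probably supplied by the A homoeologue. Establish presence before planning constructs. Arrange all calls, including rejected markers, in physical order, and seek consecutive failures confined to one parent and the same half of the offspring. Then sequence a fragment amplified from both subgenomes across bases that distinguish them. Two peaks at these sites indicate both copies. A alone suggests that this parent has no B promoter to test.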